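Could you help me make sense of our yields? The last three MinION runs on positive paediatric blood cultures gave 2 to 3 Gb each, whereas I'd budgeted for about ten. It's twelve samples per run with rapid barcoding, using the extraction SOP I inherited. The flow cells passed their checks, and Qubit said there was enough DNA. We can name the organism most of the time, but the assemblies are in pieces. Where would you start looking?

I'd start with the extraction, particularly carryover from the bottles or any host depletion step in your SOP. Blood culture medium usually contains SPS, which copurifies with DNA and inhibits enzymes, and haem can come through too. Qubit tells you nothing about either, or about fragment length. Ten Gb is achievable, but optimistic for rapid barcoding of unclean extracts.

Your existing MinKNOW reports should separate the possibilities. Plenty of available pores but few sequencing in the first hours means too little effective library, from inhibition, low input or cleanup losses. Good initial occupancy followed by rapid pore loss suggests contaminants. Good occupancy with an N50 of only 1 to 2 kb points to fragmented DNA. Check that the runs weren't simply stopped while still productive, too.

For carryover, put 1 to 1.5 mL of untreated broth straight into an inhibitor removal kit such as QIAamp BiOstic Bacteremia. Skip any MolYsis treatment or preliminary spin to remove blood cells. Flagged broth is usually mostly microbial DNA already, and these steps can leave impure extracts that kill pores, though not in every lab. If A260/230 is below about 2.2 or A260/280 below 1.8, clean with 1.8 volumes of AMPure beads and remeasure, also looking for rough agreement between NanoDrop and Qubit. Leave persistently impure extracts out, since all samples share the pores.

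For short DNA, reduce bead beating or use enzymatic lysis, and clean with about 0.5 to 0.6 volumes of beads. Normalise to your kit's input, typically 200 ng per sample for the current rapid kit.

Also map your reads against the human genome and check the yield per barcode. Spread evenly, 2.5 Gb gives about 40-fold coverage of twelve 5 Mb genomes, which should assemble reasonably well. Your fragmented assemblies therefore suggest short reads, host DNA or uneven pooling as well. Filter human reads out computationally, and trial depletion, such as saponin and DNase, only if they are what limits coverage.

Next, split three or four bottles between the inherited SOP and direct extraction, on separate flow cells, comparing pore survival and bacterial bases per hour. Include good control DNA under its own barcode. If it does badly even in a clean pool, look at the kit and loading. Meanwhile, six samples per run will improve depth, a nuclease wash and reload can recover blocked pores, and sequencing overnight subcultures is the dependable fallback for assemblies.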